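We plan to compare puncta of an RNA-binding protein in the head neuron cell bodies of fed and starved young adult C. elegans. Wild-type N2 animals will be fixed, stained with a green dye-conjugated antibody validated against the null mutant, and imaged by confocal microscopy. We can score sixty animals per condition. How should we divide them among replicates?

Off-target staining is the obvious worry, but validation against the null addresses it.

Counting spots through a label also raises the question of whether the label made them. An attachment can give a protein new contacts and draw it into clusters, provided that it is present while the protein can still move. In living worm neurons, mNeonGreen forms foci even without a partner, probably by aggregating, and does so weakly at single copy. Puncta seen with that tag need a tag-only control and a different fluorophore.

These animals, however, express no tag. The dye arrives after fixation and cannot have gathered the protein during life.

Use an ordinary design, with four independently grown batches of fifteen animals per condition. Stain fed and starved samples together, score them blind, average the counts within each animal, and compare conditions using the paired batch means.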